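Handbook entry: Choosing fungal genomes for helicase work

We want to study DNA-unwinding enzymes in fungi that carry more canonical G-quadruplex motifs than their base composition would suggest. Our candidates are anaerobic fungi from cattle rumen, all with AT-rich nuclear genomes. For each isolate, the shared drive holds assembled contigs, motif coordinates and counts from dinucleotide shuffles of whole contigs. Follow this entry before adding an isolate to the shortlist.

1. Cut each contig into non-overlapping 1-kb windows, shuffle each while preserving dinucleotides, and rejoin them in order. Chance motifs increase steeply with guanine content, so G-rich patches can supply many of an AT-rich genome's hits. Whole-contig shuffling disperses those patches and can manufacture a large excess.

2. Make about 1,000 such genomes, and scan both strands with the settings used on the assembly, so that counts are comparable.

3. Calculate p = (1 + shuffles reaching at least the real count)/(1 + all shuffles). Give raw counts and log2((observed + 0.5)/(shuffled mean + 0.5)), since tiny expectations destabilize plain ratios.

4. Shortlist on the 1-kb result. An excess seen only against whole contigs is shared with the neighboring DNA, although those motifs could still have functions.

5. Rerun with 200-bp windows to see how much scale matters. The 1-kb choice comes from bacterial work and is not a proven optimum. Interpret the smaller windows cautiously, because a motif's own guanines raise the expectation and can hide real signal.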